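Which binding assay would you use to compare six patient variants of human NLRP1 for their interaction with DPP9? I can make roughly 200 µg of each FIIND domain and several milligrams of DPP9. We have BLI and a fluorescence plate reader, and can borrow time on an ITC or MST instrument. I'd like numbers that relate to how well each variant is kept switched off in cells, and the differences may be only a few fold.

I'd use BLI, with biotinylated DPP9 on streptavidin sensors and FIIND in solution. This orientation limits avidity from the DPP9 dimer, and 200 µg covers about three titrations in 40 µl tilted wells. ITC would use most of your protein in one or two runs, while MST is a reasonable fallback if surface sticking proves troublesome.

- Run each FIIND through SEC, keep the monomer, and quantify autoprocessing on a gel, since variants can change the cleaved fraction.
- Load DPP9 lightly and start with a threefold series from about 20 µM to 80 nM, in HEPES saline with 0.5 mM TCEP, 0.1% BSA and 0.02% Tween 20. Expect fast, low micromolar binding, and fit the plateaus.
- Include reference sensors and wild type on every plate. Use three independent runs, ideally from two preps, to resolve a few fold.
- Use P1214R and Val-boroPro as controls for disrupted UPA capture, though both can leave FIIND binding intact.

Report apparent Kd relative to wild type. Repression depends on a ternary complex of DPP9, intact FIIND and a freed UPA fragment, so a variant can bind well yet fail to trap that fragment. Cleaved FIIND usually releases little UPA, so BLI will mainly report binary binding. Preps may differ, so check wild type by SEC-MALS with and without co-expressed SUMO-UPA (starting at Ser1213). If a heavier species needs added UPA, test the variants that way too.

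To connect the numbers to repression, measure ASC specks in HEK293T reporter cells at matched, low NLRP1 expression, both untreated and across a Val-boroPro titration. Where the assays disagree, look at UPA capture, processing and FIIND stability.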